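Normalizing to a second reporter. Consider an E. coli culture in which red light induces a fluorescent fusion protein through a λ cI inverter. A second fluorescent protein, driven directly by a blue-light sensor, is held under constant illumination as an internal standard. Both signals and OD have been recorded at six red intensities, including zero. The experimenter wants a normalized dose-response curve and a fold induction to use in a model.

First check the standard against the expected cI level. Repressor peaks when the inverter's output is off and can suppress circuits lacking any designed target. The standard may therefore rise with red light, contrary to burden, and dividing by it would understate induction.

Divide its background-corrected fluorescence per OD at full red by that at zero red. A ratio above one suggests suppression, and losing that dependence in an inverter-free version implicates the inverter. Evidence is limited to one strain, so check directly. If the standard moves, fit the fusion's corrected fluorescence per OD instead.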